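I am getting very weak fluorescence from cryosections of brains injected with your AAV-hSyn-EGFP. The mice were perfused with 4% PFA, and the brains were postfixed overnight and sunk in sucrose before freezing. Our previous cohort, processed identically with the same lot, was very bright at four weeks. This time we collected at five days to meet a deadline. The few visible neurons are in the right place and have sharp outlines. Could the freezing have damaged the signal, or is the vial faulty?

The five-day collection is by far the likeliest explanation. Standard single-stranded AAV has to form double-stranded DNA before it expresses, and EGFP then needs time to accumulate. Signal is often faint in the first week and approaches its plateau at around three to four weeks.

Freezing damage is unlikely, since the same processing worked before and sharp outlines show that the EGFP was fixed in place. The correct location suggests good targeting, and your earlier cohort argues against a bad lot. A loss of titer is worth considering only if this vial was repeatedly thawed, stored for a long time after dilution, or allowed to warm.

To rescue these brains, amplify the signal with an anti-GFP antibody. Block for an hour in 5% normal serum with 0.3% Triton X-100, incubate with chicken or rabbit anti-GFP at about 1:1,000 overnight at 4°C, and apply a fluorescent secondary at 1:500 for two hours. A far-red secondary avoids most tissue autofluorescence. Include an uninjected section as a negative control and, if you have one, a four-week section as a positive. If the result is still faint, try tyramide amplification or DAB detection.

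Staining may well be enough to confirm the injection site for your deadline. However, it will probably underestimate the number of transduced cells and especially their distant projections, so avoid comparing counts or intensity with the four-week cohort.

For the next cohort, allow three to four weeks and use a fresh aliquot stored at −80°C. If you routinely need results within a week, a self-complementary AAV expresses sooner. Should any injected mice remain, letting one reach four weeks is the simplest test of the vial. If that brain is also dim, send the lot number, storage history and images taken at matched settings so the vial can be investigated.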